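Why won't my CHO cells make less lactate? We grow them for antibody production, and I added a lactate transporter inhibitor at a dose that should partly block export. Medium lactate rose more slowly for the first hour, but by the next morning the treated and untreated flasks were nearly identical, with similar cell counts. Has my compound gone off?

It may still be working. Retained lactate steepens the outward gradient and can restore export. This varies among cell lines and labs, so check yours.

At each dose, load cells with lactate and a calibrated pH dye, then rapidly remove lactate with drug present. Calculate permeability as the initial rate of intracellular pH rise × intrinsic buffering capacity/([H⁺]in[lactate]in). Compare it with sustained output over 16 hours in well-buffered medium. Lower permeability with unchanged output indicates compensation. A proportional fall supports export limitation only if intracellular pH holds steady, because slight acidification itself slows glycolysis.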